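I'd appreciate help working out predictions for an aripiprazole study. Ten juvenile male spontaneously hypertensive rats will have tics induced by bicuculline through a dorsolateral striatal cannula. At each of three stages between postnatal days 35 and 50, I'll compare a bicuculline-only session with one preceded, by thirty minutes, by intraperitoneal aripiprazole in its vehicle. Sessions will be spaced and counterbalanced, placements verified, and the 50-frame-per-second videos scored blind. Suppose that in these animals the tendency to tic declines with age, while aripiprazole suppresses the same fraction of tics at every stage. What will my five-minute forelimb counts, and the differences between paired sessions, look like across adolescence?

Let's call the bicuculline-only count at a given age B, and the fraction suppressed f. We then expect B × (1 − f) with aripiprazole and a paired difference of B × f. As B falls, both fall with it.

We should consider that only the aripiprazole sessions include an intraperitoneal injection, so vehicle or handling stress could contribute to the difference. To change our predicted pattern, that effect would have to rival the drug's or vary substantially with age. This seems unlikely, because both sessions already involve handling for the infusion, thirty minutes pass after the injection, and the tics are strongly driven by local disinhibition. A vehicle session would sharpen the estimate of f, but we have little reason to expect a different trend.

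So we expect counts, mainly in the forelimb opposite the cannula, to decline across adolescence in both conditions, with aripiprazole lower throughout and the gap narrowing. Purely for illustration, baseline counts of 100, 70 and 40 with 50% suppression give treated counts, and paired differences, of 50, 35 and 20. The treated-to-baseline ratio stays constant, so the lines are parallel on a log scale. We should compare ratios across stages, since the shrinking difference would not mean that the drug is losing effectiveness.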